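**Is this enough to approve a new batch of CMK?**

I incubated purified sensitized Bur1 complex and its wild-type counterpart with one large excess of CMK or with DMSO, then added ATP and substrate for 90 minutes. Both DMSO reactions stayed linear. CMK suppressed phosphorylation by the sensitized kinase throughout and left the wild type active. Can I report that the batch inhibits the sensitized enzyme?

**Best answer:** Yes. Calculate percent inhibition as usual: 100 × (1 − CMK rate/DMSO rate). A single dose becomes a concern in growing liquid cultures, where activity can return within about a cell cycle, probably through new kinase synthesis as free drug dwindles. With cells, you would spot dilutions on 10 µM CMK agar, blot at 15 minutes, or redose every 20–30 minutes, checking the timing yourself because reports are mixed. Your purified preparation cannot replace covalently inactivated enzyme, so the 90-minute assay is sound.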